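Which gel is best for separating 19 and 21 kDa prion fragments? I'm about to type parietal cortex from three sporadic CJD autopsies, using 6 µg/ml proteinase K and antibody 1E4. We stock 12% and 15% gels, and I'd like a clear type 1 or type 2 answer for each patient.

Use 15%, but your digest matters far more. With 1E4, light digestion (5–10 µg/ml) can put both type 1 and protease-sensitive abnormal protein at roughly 19 kDa, just where you expect type 2. No gel makes that blot typeable.

Go above 25 µg/ml: an hour at 37 °C with 50 µg/ml works. Run both known types and non-CJD brain alongside, and once they read correctly, call the predominant unglycosylated band (21 kDa is type 1, 19 kDa is type 2). If a patient's lane is blank, prion disease remains possible, so request a thermolysin histoblot.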